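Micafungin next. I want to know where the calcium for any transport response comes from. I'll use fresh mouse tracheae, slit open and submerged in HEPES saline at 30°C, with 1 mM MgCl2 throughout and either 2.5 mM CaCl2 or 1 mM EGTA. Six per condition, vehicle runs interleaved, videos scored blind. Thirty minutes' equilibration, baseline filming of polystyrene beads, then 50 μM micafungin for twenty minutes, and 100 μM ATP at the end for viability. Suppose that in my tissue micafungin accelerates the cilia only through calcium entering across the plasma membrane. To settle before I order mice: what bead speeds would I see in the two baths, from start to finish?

Could EGTA itself stall transport? It loosens junctions and gradually drains stores, but resting ciliary beating needs little external calcium, so an hour at 30°C with magnesium should leave beads moving. Each trachea supplies its own baseline, so a modest slowing won't hide a response, and ATP checks that the cilia can still accelerate.

Both baths should therefore start with steady transport, roughly tens of micrometres per second, perhaps somewhat slower in EGTA. With calcium, micafungin will raise bead speed above vehicle, and ATP will raise it further unless it is already maximal. In EGTA, micafungin will track vehicle throughout, then ATP will give a smaller, briefer rise from stored calcium.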